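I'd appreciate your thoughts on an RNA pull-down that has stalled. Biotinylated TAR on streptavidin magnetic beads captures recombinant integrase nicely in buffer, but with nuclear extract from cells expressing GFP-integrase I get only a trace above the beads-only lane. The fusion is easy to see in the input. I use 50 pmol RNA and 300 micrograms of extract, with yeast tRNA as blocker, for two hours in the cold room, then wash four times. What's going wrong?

Most likely integrase is being outcompeted. Extract contains far less of it than a typical recombinant reaction, some is already bound to cellular nucleic acid, and abundant RNA-binding proteins can occupy your TAR. Integrase also binds tRNA, so the blocker may be making things worse.

The quickest test is to use recombinant integrase at the same level as the fusion, judged by an anti-integrase blot. Pull it down in your original buffer, in extract buffer, in extract buffer with tRNA, and in the complete mix with untransfected extract. The step where binding drops identifies the problem. Failure in all four means you need more protein, while success in all four points to the fusion.

1. For competition, titrate tRNA at 0, 10 and 100 µg/mL, preclear on bare beads, and raise TAR to about 200 pmol with enough beads to hold it. To free integrase from cellular nucleic acid, pretreat the extract with micrococcal nuclease and calcium, then add excess EGTA before the bait.

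2. Salt may be too high, since nuclear extracts are often made at about 420 mM. Dilute to 100 to 150 mM, spin, and confirm that the fusion stays soluble. Use three quick washes, because weak complexes are lost during long ones.

3. The extract may be degrading TAR. Recover RNA from the beads after incubation and run it on urea-PAGE. If it's damaged, add RNase inhibitor at 1 U/µL with DTT and shorten binding to 30 to 45 minutes.

4. GFP may hinder the multimerization that supports RNA binding. Move it to the other end or switch to a small HA or FLAG tag.

If capture stays poor, isolate the fusion on GFP nanobody beads, wash with high salt, and add labeled TAR in your working buffer. This removes most competitors. If binding is still weak, blot those beads for INI1/SMARCB1, a nuclear protein that competes with TAR for integrase's C-terminal domain and may stay bound in high salt. Once you have a signal, include a loop or bulge mutant of TAR, since beads alone can't establish specificity.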